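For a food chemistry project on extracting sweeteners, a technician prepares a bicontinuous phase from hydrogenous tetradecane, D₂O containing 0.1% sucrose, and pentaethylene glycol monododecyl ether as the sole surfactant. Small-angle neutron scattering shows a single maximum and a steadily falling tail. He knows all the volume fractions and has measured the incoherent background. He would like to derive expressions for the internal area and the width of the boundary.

Scattering at high q comes from the boundaries between domains. Bulky sugar headgroups concentrated there can add signal, making the fitted width too small and the area too large. Here the film is an ethoxylate, and the trace of sucrose is simply dissolved in the water, so the conventional derivation applies.

An abrupt contrast step Δρ scatters as I = 2πΔρ²(S/V)q⁻⁴. Smoothing it with a Gaussian of standard deviation t multiplies the amplitude by exp(−q²t²/2). Squaring gives I = Kq⁻⁴exp(−q²t²), with K = 2πΔρ²(S/V).

Taking logarithms yields ln(q⁴I) = ln K − q²t². He should subtract his background and fit this line over the straight region beyond the maximum, reading t from the slope and K from the intercept.

The total scattering of two phases is Q = ∫q²I dq = 2π²Δρ²φ(1−φ), where φ is oil volume divided by oil-plus-water volume. Dividing K by Q cancels the contrast and leaves S/V = πφ(1−φ)K/Q.

He can integrate his curve with extrapolated ends, state how he treated diffuseness in Q, and report S/V and t as usual.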